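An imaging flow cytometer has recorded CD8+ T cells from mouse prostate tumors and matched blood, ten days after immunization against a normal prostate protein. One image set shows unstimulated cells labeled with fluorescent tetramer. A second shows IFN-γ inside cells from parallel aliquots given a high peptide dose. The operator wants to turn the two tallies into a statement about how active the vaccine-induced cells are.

Each tally equals the true number of specific cells, N, times a detection probability. For equal CD8+ input after background subtraction, tetramer gives T = Np and cytokine gives C = Nq. Thus C/T = q/p, which equals the responding fraction only when p is one. Here, sparse or low-affinity receptors may push p below q, because abundant peptide still triggers weak cells.

Report both tallies and read T/C only as relative detection. Evidence is limited, so check whether it falls below one in tumor while blood stays near one. Judge function by peptide sensitivity, cytokine per cell and degranulation.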